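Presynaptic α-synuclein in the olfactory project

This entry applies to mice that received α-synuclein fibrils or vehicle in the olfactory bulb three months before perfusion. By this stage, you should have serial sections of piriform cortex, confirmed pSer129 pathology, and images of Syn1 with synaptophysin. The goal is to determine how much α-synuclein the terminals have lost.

1. Stain a neighboring series for synaptophysin and the α-synuclein C-terminus. Syn1 recognizes residues 91–99, which aggregates may conceal, mimicking loss.
2. Outline terminals using synaptophysin only, so that dim ones are included.
3. Using animal averages, calculate 100 × (1 − seeded intensity / vehicle intensity) for each antibody. A shared decline supports true depletion.
4. Present intensity before percent positive, because modest dimming can push many terminals under a cutoff.
5. Record any extra Syn1 loss as possible masking. That explanation is unproven, so vary the thresholds and see whether the gap persists.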